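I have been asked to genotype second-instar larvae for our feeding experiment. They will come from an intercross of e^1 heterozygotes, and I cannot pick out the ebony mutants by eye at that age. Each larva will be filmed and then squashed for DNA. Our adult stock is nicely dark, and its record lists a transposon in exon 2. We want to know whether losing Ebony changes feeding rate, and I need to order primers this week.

My instinct is to flank the insertion, but dark flies do not prove that the annotation is right. An e^1 stock can give a wild-type-sized product across that site. I would then call every larva wild type and be wrong about three quarters of them. A transposon primer would not save me, since homozygotes would keep the wild-type band and at best resemble heterozygotes.

Results are mixed between labs, so I will test our dark homozygous adults before crossing anything. A normal-sized band rules out the assay.

We only need loss of function, so e^11 is the better choice. It has a deletion of about 500 bp and no detectable Ebony protein. I will locate the deletion with overlapping amplicons, sequence the shortened product, and place primers outside both breakpoints. An 850 bp wild-type product should shrink to about 350 bp. Known heterozygotes must show both bands from single squashes, and offspring should approach 1:2:1.

I will also outcross for about six generations. Any expression check will be a western blot, because e^11 mRNA can be elevated.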